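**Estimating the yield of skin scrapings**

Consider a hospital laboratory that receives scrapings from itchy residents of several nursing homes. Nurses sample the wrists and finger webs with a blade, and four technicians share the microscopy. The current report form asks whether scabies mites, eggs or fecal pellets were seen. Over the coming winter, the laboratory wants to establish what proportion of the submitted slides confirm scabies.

The form needs changing before collection starts. Blades break mites, and hatched eggs leave only shells, so a slide can carry good evidence with nothing intact on it. Thorough scanning does not help if the reader regards these remains as debris. As many as a third or so of positives may be missed, although fewer are lost where pellets are also present or readers already count pieces.

Begin by training all four technicians with reference images. Have them scan each potassium hydroxide mount completely at 100× and record five findings separately.

1. A **mite** shows its mouthparts and most of its body in one field.
2. An **egg** has a complete shell.
3. A **mite fragment** is a piece bearing mouthparts, a body piece without them, or a leg alone. A body piece may show just one long bristle or a few spines.
4. An **eggshell fragment** is a split shell with joined halves, often forming a V, a single boat-shaped half, a narrow sliver or an irregular scrap.
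5. **Fecal pellets** count only in piles. Two experienced readers must agree when these are the sole finding.

Slivers and scraps resemble artefacts, so photograph them and obtain a second reading before discarding the slide.

Calculate positivity as the number of slides with any accepted finding divided by the number examined. Repeat the calculation using only mites, eggs and pellets, and report both figures. Their difference is the contribution of fragments. Then check how far the total falls when slides positive only for slivers or scraps no longer count as positive.

This local comparison matters because the expected loss is poorly established and cannot serve as a correction factor. Treat earlier winters' figures as lower bounds unless fragments were reliably counted or the slides can be reread. Finally, remember that scraping can miss an infestation, so a wholly negative slide does not exclude scabies.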